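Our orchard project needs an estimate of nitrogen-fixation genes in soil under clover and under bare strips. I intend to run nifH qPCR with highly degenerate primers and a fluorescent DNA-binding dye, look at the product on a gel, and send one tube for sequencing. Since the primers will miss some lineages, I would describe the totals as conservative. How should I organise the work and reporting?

Add a check of what you are counting. Groundwater assA assays can give convincing bands and Sanger reads although most clusters from reamplified product cannot be confirmed as target. Whether your nifH assay does likewise needs checking, and cluster shares won't measure inflation.

Clone one high-count and one background qPCR product without reamplifying. Sequence roughly 20 clones from each, then classify them as target, unrelated or unmatched using general DNA and protein databases. A nifH majority with no extra gel bands lets you keep the totals. Short of that, replace "conservative" with "apparent copies that may be inflated".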